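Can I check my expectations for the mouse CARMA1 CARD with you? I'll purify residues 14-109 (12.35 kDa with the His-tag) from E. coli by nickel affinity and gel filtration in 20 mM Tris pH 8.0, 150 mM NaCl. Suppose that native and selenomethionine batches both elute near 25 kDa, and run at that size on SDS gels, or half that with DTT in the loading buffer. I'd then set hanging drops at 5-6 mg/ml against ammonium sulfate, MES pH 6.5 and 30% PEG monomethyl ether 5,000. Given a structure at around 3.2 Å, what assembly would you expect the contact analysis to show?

Let's start with what each measurement responds to. Gel filtration reports hydrodynamic size, so 25 kDa alone could mean a dimer or an unusually extended monomer. SDS removes noncovalent contacts, yet we still see 25 kDa until DTT halves it. Together, these point to two 12.35 kDa chains joined by a disulfide.

Could a disulfide dimer in the structure simply be a product of crystallization, with cysteines pushed together over days in the drop? If so, we would have seen monomer on the column and on the nonreducing gel beforehand. We see dimer on both, in two batches, so the bond predates the crystal. Oxidation in the SDS sample could mislead a gel, but would not explain the column as well. Nothing in the ammonium sulfate, MES and PEG mixture will reduce the bond.

Next we ask whether the analysis could hide it. Software ranks interfaces largely by buried area and estimated energy, so a small covalent interface may score no better than a packing contact. At 3.2 Å, the sulfur positions will be imprecise, and radiation can weaken their density. That could blur the link, but it would not rearrange the chains in a frozen crystal. We should inspect symmetry mates too, since the partner may lie outside the asymmetric unit.

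So we expect a disulfide-linked homodimer of about 24.7 kDa, most likely with twofold symmetry and the same cysteine contributed by each six-helix CARD. We should find connecting density consistent with a sulfur–sulfur distance of about 2.05 Å, possibly with only a modest surrounding interface, and the remaining contacts will most likely be lattice packing. That is the assembly of our purified protein. Since the bond can form by air oxidation during purification at pH 8, whether full-length CARMA1 uses it in the reducing cytosol remains a separate question.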